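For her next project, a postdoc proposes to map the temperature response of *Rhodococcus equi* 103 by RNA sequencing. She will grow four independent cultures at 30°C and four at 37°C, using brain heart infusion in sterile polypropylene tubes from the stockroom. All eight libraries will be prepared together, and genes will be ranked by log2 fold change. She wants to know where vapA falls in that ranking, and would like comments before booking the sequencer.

The most valuable change is to grow the cultures in glass. Some disposable plastics activate vapA at 30°C, the condition she is counting on to keep it quiet. In glass, she can expect about a 200-fold difference between temperatures, or 7.6 log2 units. Strongly inducing polypropylene raises the cool baseline about 70-fold, leaving it only about threefold below a 37°C glass culture. Neither deeper sequencing nor more replicates would remove that bias.

I recommend these steps.

1. Specify glass culture tubes in the written protocol for both temperatures.
2. Grow four independent starters overnight in glass at 30°C and pH 7.
3. Dilute each to an OD600 of 0.1 in two glass tubes, each holding 3 mL of brain heart infusion.
4. Shake one of each pair at 30°C and the other at 37°C, at 200 rpm for 18 hours.
5. Harvest and extract them identically. Ordinary plasticware is suitable once the cells are dead.

If she needs disposables, she should qualify the lot before making libraries. That means splitting one starter among at least three of those tubes and three glass tubes at 30°C, with a 37°C glass positive control, and comparing vapA RNA after 18 hours with the readout she will rely on. A lot that matches cool glass is reasonable to use. Later runs still need a glass control, because a sample cannot vouch for every tube.

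Buying another brand or polymer guarantees nothing, and washing is unreliable. Autoclaving stops protein induction in Snap Cap tubes, but whether it brings mRNA down to the glass level is unsettled, and mRNA is what she will measure. Effects on genes outside the VirR/VirS pathway are also unproven, so a pass for vapA would not speak for her entire ranking.

Eight cultures need very little glassware. She should switch to glass and book the sequencer.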